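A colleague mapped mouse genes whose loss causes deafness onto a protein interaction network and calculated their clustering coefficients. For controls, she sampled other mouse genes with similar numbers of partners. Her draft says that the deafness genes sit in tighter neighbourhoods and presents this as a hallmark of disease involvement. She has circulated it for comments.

The claim needs controls with equivalent functions. Deafness genes concentrate in certain processes, which may be tightly connected regardless of disease, and matching partner counts leaves that unresolved. She should draw an equally large set of annotated non-disease genes, then try random swaps, keeping those that reduce the summed squared differences in gene counts per broad process term. Swapping accommodates genes with several annotations. After 1,000 independent runs, each taken to a plateau, she can compare clustering again. Until then, her finding is descriptive, with function an untested explanation.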